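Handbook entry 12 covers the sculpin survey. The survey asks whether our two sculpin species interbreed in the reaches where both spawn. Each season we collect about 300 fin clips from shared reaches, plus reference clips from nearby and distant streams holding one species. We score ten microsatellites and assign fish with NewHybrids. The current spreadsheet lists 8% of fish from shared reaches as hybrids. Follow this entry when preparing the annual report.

Ten microsatellites can yield 8% hybrid calls without any interbreeding, because pure fish can share allele lengths by chance.

1. Simulate parentals from the references and analyze them with the survey settings, because error rates are poorly known and vary between panels.
2. Multiply the fraction miscalled by the number surveyed. A count within that expectation's uncertainty does not establish hybridization.
3. Repeat using Structure (K = 2), subsets, and no references, because false calls often shift. Leave disagreements unresolved.
4. Confirm suspects with thousands of SNPs, which average out chance sharing. Until then, write "putative hybrids."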